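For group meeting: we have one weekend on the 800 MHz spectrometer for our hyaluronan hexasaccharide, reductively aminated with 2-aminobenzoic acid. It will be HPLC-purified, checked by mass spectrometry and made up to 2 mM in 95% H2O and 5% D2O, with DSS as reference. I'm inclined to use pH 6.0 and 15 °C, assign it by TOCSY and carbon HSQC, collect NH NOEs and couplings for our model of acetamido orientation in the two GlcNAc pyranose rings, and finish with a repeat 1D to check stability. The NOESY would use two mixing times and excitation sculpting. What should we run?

Our hexasaccharide starts with three GlcNAc residues, and reductive amination opens the one at the reducing end, assuming the usual hydrolase product. That leaves the two pyranose rings our model needs, plus an open-chain residue whose amide we should recognize by TOCSY.

Could we land near the NOE null? At 800 MHz it falls at a correlation time of about 0.22 ns. A hydrated sugar of roughly 1.3 kDa at 15 °C probably tumbles in 0.5 to 1 ns, so we expect usable negative NOEs, although local motion may weaken them toward the ends. We see little reason to switch to ROESY. Amide exchange at pH 6.0 and this temperature should be around once a second or slower, too slow to blur a 9 to 10 Hz coupling or erase transfer over a few hundred milliseconds.

Water will sit near 4.9 ppm, only about 250 to 350 Hz from the anomeric protons, so excitation sculpting may attenuate them. We can still read their NOEs along the directly detected NH signals near 8 ppm. Sensitivity should be comfortable at 2 mM, and a few hours each for TOCSY and HSQC plus twelve per NOESY fit the weekend. The reduced linkage should easily last that long.

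The tightest margin is between the two ring amides themselves. Their environments are similar, and a separation of 0.01 ppm would be only 8 Hz, about the size of the splitting. We can't confidently predict their shifts, but overlap could make us misread a coupling or assign a blended NOE to one ring.

We'll run the planned set at pH 6.0 and 15 °C, with mixing times near 150 and 300 ms and the closing 1D. If the opening spectrum shows overlapping ring amides, we'll fit their doublets together and compare unresolved NOEs with the model's sum over both rings.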